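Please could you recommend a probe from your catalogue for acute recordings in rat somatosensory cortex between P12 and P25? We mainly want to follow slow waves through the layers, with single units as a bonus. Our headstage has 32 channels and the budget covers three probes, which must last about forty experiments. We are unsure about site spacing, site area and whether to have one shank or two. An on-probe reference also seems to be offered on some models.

I'd buy three identical single-shank, 32-site linear probes with 60 to 100 µm spacing. I don't have a catalogue to quote from, so give the supplier this specification and your headstage connector type.

- The span of 1.9 to 3.1 mm covers every layer, which you need even in pups. Around P15, slow waves in hindlimb cortex under urethane arise mainly in layer VI, at 1.5 mm or so, and reverse deeper than in adults. A 50 µm probe spans only 1.55 mm and could miss the largest waves.
- Sites of about 175 µm² record slow waves well and pick up some units.
- Two shanks sacrifice depth sampling, so they only suit comparisons between columns.
- Use a separate reference over the cerebellum, because a nearby on-probe reference can subtract your slow waves.

Thirteen or so uses each is realistic, barring breakage. Open the dura, insert at about 2 µm/s, and afterwards soak the shank in 1% Tergazyme and rinse with distilled water.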